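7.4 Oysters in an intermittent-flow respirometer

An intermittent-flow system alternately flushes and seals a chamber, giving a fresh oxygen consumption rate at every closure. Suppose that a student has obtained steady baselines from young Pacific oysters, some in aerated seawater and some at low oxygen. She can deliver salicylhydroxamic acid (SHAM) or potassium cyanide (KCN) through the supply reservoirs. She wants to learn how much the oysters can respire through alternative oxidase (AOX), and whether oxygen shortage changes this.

It is tempting to add SHAM and assign the drop to AOX. However, a living animal's other oxygen demands need not hold still, even when it serves as its own control. At several millimolar, SHAM alone can nearly triple consumption in an unstressed animal, and cyanide alone can nearly double it. Under stress, the increase may disappear or become a fall. Subtraction could therefore give a negative AOX share in aerated water and a large positive one in hypoxia. The sounder comparison asks what SHAM removes once cyanide is present.

Begin with a pilot of several doses, testing SHAM both alone and with KCN. Select the lowest dose that gives maximal suppression of cyanide-resistant respiration, accepting that it may still stimulate. The evidence for stimulation is limited and inconsistent, so use this pilot to see whether oysters show it.

Next, assign about ten oysters each to vehicle, SHAM, KCN and the combination at both oxygen levels. Keep solvent, pH and exposure time equal. Run empty chambers for every treatment, remembering that they cannot reveal side reactions that need tissue.

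Fit a model containing drug, oxygen level, their interaction, body mass and run date. Express each single-drug effect as a signed change from its own vehicle group. Then calculate, for each oxygen level:

**Apparent AOX capacity = rate(KCN) − rate(KCN + SHAM)**

Report the last term separately as residual consumption. Capacity may exceed the whole vehicle rate and still relies on SHAM's specificity. Measuring normal AOX flux requires oxygen isotope discrimination.

Finally, examine the single-drug results. Stimulation, or reductions summing to well above 100%, rules out pathway percentages. If SHAM raises consumption, try catalase, since suppression of the rise would implicate peroxide. Assess valve-closing responses and oxidative damage too, because a flat trace can hide harm or opposing effects. Attributing such harm firmly to AOX takes a second inhibitor or a knockout.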